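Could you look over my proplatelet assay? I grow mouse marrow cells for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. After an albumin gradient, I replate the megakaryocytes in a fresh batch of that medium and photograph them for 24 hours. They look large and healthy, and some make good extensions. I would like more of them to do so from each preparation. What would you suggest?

Leave maturation unchanged, but immediately after the gradient, wash gently and resuspend in warm, serum-free DMEM. Replating in serum lowers the yield, whereas removing it apparently arrests mature cells in G1, when proplatelets form. Your marrow cells can then do without hirudin. Other laboratories report mixed outcomes, so divide at least three independent preparations between both media, keeping thrombopoietin equal. At 24 hours, compare 100 × proplatelet-bearing megakaryocytes / all megakaryocytes. Check viability and absolute numbers too, because losing round cells would imitate an improvement.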